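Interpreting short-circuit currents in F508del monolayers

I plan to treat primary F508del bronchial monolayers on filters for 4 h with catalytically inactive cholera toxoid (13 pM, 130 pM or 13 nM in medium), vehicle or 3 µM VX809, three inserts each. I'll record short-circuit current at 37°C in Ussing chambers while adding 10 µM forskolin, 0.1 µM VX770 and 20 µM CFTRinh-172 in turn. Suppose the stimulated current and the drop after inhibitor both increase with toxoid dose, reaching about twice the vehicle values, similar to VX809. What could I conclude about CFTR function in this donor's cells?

I start from what the clamp measures, which is net ion transport with the transepithelial voltage held at zero. Sodium absorption contributes too, but the part that rises with forskolin and VX770 and then falls with CFTRinh-172 is a good signature of CFTR. If the toxoid did nothing for CFTR, I would expect that inhibitor-sensitive part to stay near the vehicle value.

Could injury imitate an increase? With matching bath solutions, a passive leak carries essentially no current at zero voltage. With a chloride gradient it could shift the baseline, but it wouldn't switch on with forskolin and off with a CFTR inhibitor. To explain a doubling, drift would have to mimic both responses, in opposite directions and in step with dose. That seems very unlikely after four hours with at most 13 nM inactive protein, and the resistance readings from the same recordings would reveal substantial damage.

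I also wonder about residual toxin activity, since a little could raise cAMP. That would mainly open existing channels before I added anything, raising the baseline and tending to shrink the forskolin response. Because 10 µM forskolin already gives near-maximal cAMP stimulation in every group, extra cAMP is a poor explanation for doubling both the stimulated response and the inhibitor-sensitive current. Every group also receives VX770, so its potentiation is already included in the comparison.

I would conclude that toxoid pretreatment increases CFTR-mediated current in this donor's F508del cells in a dose-dependent way, reaching about twice the vehicle value under forskolin and VX770. That is comparable to four hours of VX809, although VX809 usually gets a day or more to reach its full effect. More F508del CFTR at the apical surface is a plausible explanation, but I would need mature band C or surface labelling to distinguish that from altered gating or driving force.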